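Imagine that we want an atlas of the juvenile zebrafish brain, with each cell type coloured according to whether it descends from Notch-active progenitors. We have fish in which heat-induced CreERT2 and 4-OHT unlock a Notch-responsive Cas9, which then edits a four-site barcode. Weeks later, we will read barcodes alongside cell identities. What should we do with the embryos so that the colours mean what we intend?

You might heat them once, since excision is permanent. But in marker-selected fish, that edits about one mappable brain barcode in five, and your atlas would show Notch-derived cells as unmarked. Three widely spaced shocks hardly improve the gel. An early shock followed by cycling edits about four in five.

So at 8 hours, give 35 minutes at 37°C, then a night in 10 µM 4-OHT at 28.5°C. At 24 hours, put each barcode carrier in a PCR tube with 100 µl of the same drug in embryo medium. Alternate 25 minutes at 37°C with 45 at 28.5°C sixteen times, renewing the drug after the fourth round. Give four more hours in dishes of drug at 28.5°C, and raise the fish showing the Cas9 marker. You will get larger deletions, which suit a yes-or-no atlas.

Why does it work? Possibly each pulse supplies CreERT2 only briefly, although total time at 37°C could matter more than the pulsing. Our choice is the same under either explanation, so we run the schedule in full.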